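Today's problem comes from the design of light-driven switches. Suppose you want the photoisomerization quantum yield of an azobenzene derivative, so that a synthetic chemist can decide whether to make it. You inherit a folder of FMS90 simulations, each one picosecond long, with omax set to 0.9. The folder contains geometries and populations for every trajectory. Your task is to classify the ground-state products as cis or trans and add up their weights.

Those ground-state trajectories were born by spawning. When a parent enters a region of strong coupling, the program proposes a child on the other state and applies two tests. At the spawning point, it requires |S(parent, child)| > omax, where S is the overlap. After propagating the child back to when spawning mode began, it requires |S(child, existing)| < omax.

Notice that one number appears in both inequalities. You might expect 0.9 to give a richer basis, but it makes the first test hard to pass. Going down to 0.1 does the same to the second. Either way, population can linger upstairs, and your yield is calculated from an incomplete set of products. Conservation of norm and energy will give no warning.

So begin by rerunning at 0.5. Repeat at 0.4 and 0.6 with the very same initial conditions. Should the populations differ, count successful spawns and determine which test stops the others. If you can modify the source, vary the two criteria independently. Regard slower decay in the inherited runs as a probable artifact, and leave it out of your error bar.

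Next, take particular care over csthresh, the coupling threshold, since it can shift populations more than omax does. Run a few pilots with it set low, plot the coupling magnitudes, and choose a value that starts spawning as each peak begins. This parameter really does converge as you lower it.

Keep poptospawn at 0.01 or less, because values above roughly 0.1 can strand excited population. Retain the standard optimized Gaussian widths. The time step, regularization threshold and overlap screening threshold can stay near their defaults.

Now sum your cis and trans weights. Remember that the omax window is empirical, has been examined in few systems, and need not carry over to codes with two thresholds. A stable answer can still be wrong, so compare with exact quantum dynamics wherever you can afford it.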